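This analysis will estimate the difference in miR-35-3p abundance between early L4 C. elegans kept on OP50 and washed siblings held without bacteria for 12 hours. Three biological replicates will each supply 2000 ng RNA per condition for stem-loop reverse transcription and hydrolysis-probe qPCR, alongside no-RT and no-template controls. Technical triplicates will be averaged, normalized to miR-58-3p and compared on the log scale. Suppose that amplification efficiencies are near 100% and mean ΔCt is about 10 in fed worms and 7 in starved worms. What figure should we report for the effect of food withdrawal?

Let's start with the arithmetic. Taking ΔCt as miR-35-3p minus miR-58-3p, we have 7 in starved worms and 10 in fed worms, so ΔΔCt is −3. With a doubling each cycle, that makes the ratio eight times higher after starvation.

Now, could the denominator have moved instead? To produce the whole effect, miR-58-3p would have to fall eightfold in 12 hours. It is among the most abundant worm microRNAs, is expressed in several tissues and stays high through larval life, so that collapse is implausible. A modest drift is possible, but even a 1.5-fold shift either way would leave us between roughly fivefold and twelvefold. Since every reaction starts with 2000 ng of RNA, we also have a check built in: an eightfold fall would put the raw miR-58-3p Ct three cycles later in the starved samples.

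We should also think about age, because fed siblings keep developing while starved ones largely stall. The miR-35 family is made mainly in the maturing germline and early embryo, so we would expect any developmental lead to raise it in the fed worms. That runs opposite to our difference and is unlikely to have created it. The slowed development is also part of what withdrawing food does, which is the effect we set out to estimate.

So we report about an eightfold increase in miR-35-3p, normalized to miR-58-3p, in worms starved for 12 hours compared with fed siblings. That is a log2 fold change of +3, or a ΔΔCt of −3. We calculate the confidence interval from the three biological replicates on the ΔCt scale and then convert its limits to fold changes.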